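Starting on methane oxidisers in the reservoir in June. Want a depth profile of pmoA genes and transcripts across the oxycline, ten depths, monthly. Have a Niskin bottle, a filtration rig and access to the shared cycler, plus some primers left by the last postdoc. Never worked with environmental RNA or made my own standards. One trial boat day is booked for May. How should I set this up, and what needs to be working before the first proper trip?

I'd collect DNA and RNA from the same filters and use May as a full rehearsal, right through to qPCR. Fast preservation matters most, because transcripts change within minutes.

Before May, get the assay working:

- Identify the inherited primers and order fresh stocks. A189f/mb661r is the usual choice, while A682r also picks up ammonia oxidisers. Methylomirabilis needs separate primers, worth adding if the bottom water is anoxic.
- Order a synthetic pmoA fragment with flanking bases, or linearise a sequenced plasmid if one is available. Quantify by fluorometry and run ten to ten million copies in triplicate, diluted in carrier. Aim for 90 to 110% efficiency, though a consistent 85% is workable. Store it away from samples.
- Practise on pond water with a bead-beating DNA/RNA kit. Treat the RNA with DNase, reverse transcribe with random hexamers, and confirm that no-RT controls are negative.

On the boat:

- Borrow an oxygen and temperature probe and profile first. Take two depths above the oxycline, six across it and two below, repositioning monthly.
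- Filter each cast immediately through 0.22 µm, in duplicate, using gloves and clean tubing. Aim for 0.5 to 1 litre, stop at ten minutes and record the volume.
- Freeze filters in a dry shipper, then store at −80 °C. RNAlater is the alternative if you can't get one.
- Take a field blank, and fill methane vials first from each cast, preserved and sealed without bubbles.

Stratification may be weak in May, but three or four depths will establish timing and yield. Compare neat and tenfold diluted extracts for inhibition, and spike in a foreign RNA at lysis to track recovery. Send product from high and low count depths for amplicon sequencing to check that most reads are pmoA. With SYBR, broad primers can inflate counts by amplifying unrelated genes, even when the band and a Sanger read look right.

By June, you want a repeatable curve, clean controls and detectable transcripts from the trial. If the assay is late, sample anyway, since frozen filters will wait.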